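Dear student,

A liver researcher would naturally assume that cells containing the enzyme that activates carbon tetrachloride will be injured by it. Yet mice lacking a certain signal from their blood vessels retain some enzyme-positive cells and can escape detectable damage from a single dose. Possibly those cells activate too little to die.

A microbiologist might likewise call a gene active because a variable repeat within it leaves the reading frame intact. But the repeat also encodes part of the enzyme, and one extra amino acid can abolish detectable activity, for reasons nobody knows. Both people verify a prerequisite and take the outcome for granted.

Now to your plan.

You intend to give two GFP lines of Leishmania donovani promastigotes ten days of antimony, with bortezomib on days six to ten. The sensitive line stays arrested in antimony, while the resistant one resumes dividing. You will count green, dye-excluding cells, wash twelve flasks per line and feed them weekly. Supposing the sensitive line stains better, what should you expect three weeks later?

Your green cells correspond to the stained liver and the intact reading frame, and regrowth to the injury and the enzyme activity. A sound membrane and leftover protein fall well short of completing a division, so I expect staining to promise too much. You could end up calling the wrong line more tolerant.

The analogies cannot supply the particulars. With this regimen, only about a fifth to a quarter of sensitive cultures regrow despite good staining, whereas resistant cultures nearly always do, even from barely detectable survivors. The evidence is limited and the cause unknown, but expect your ranking to reverse, with roughly three sensitive flasks recovering against eleven or so.

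Include antimony-only controls, inspect weekly for motile, multiplying cells, and report each line's regrown fraction with a binomial interval. Keep the negatives longer, without assuming that time is all they need.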